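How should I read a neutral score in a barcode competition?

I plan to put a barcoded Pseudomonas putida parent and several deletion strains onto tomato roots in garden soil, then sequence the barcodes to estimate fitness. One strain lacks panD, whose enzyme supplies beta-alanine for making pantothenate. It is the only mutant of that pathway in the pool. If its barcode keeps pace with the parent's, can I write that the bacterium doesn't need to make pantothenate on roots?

The usual reading takes a neutral mutant to mean a dispensable pathway, but your deletion removes only a source of one intermediate. PanC, which joins beta-alanine to pantoate, is still there. If roots, soil or neighboring cells provide beta-alanine, the mutant could go on making pantothenate.

There is a precedent in one Pseudomonas protegens strain lacking GacA. It makes the antibiotic DAPG from added phloroglucinol without the early gene phlD. Its protection of peas in pasteurized mix survives losing phlD but weakens without the later-acting phlA. An outside supply in pots is only a possible explanation, and your pathway and soil need their own test.

1. Delete panC in frame in the same parent, maintaining the strain with pantothenate. Choose the late step by reaction order, regardless of gene position.
2. Compete the parent and both mutants on roots in your garden soil.
3. Grow washed cells of each separately in minimal medium with a non-inhibitory dose of beta-alanine. Include solvent controls and beta-alanine without cells. Measure both growth and pantothenate.

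If feeding restores production in the panD mutant, its neutral score cannot exclude a need for synthesis. Failed rescue makes bypass less likely, although uptake and expression may differ on roots.

If only the panC mutant loses fitness, and feeding rescues only the panD mutant, suspect an external precursor. Complement panC to check for a second mutation, compare colonization by each strain, and measure beta-alanine and pantothenate around the roots. If both mutants lose fitness, internal synthesis is likely. If neither does, the strain's own production is probably dispensable there.

Add the panC strain to your pool, and treat a neutral panD score alone as leaving the question open.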